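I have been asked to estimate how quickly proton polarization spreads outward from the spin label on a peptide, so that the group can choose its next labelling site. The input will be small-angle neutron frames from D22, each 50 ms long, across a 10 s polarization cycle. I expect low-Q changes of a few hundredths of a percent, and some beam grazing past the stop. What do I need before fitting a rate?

My rate could partly describe the detector. It modulates leaked beam by nearly a thousandth, probably contaminating low Q too, and removing the cycle mean won't cure that.

I'll minimize leakage and avoid normalizing by any unchecked spot. I need matched solvent with identical cycling, trigger, frames, geometry and beamstop, comparable counts, and the same spot modulation. After scaling both runs alike and removing their means, I'll subtract the solvent's time dependence at each Q. That is workable, though not demonstrably better than fitting the background. I'll request the solvent run now and fit the rate only after subtracting it.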